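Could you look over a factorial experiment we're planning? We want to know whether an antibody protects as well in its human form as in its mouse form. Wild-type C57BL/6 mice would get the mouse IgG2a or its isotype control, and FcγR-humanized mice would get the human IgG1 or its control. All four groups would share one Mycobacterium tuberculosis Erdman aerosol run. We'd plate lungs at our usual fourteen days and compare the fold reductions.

I would move all four groups to about day 21. At fourteen days your two strains start from different baselines, because humanized lungs contain fewer bacteria even without antibody. The shortfall is gone by four weeks. On your date, the human IgG1 could have less room to show an effect and look weaker for that reason alone. Comparing the treated groups directly could mislead you the other way, by crediting the antibody with the strain's lower burden.

Aim for about 18 CFU in the shared run. Give every animal 50 μg of its assigned antibody intraperitoneally on the day before challenge, and repeat that ten days after challenge. Lung protection by human IgG1 is readable at three weeks with this dosing.

Keep both isotype groups, since it remains unsettled whether the baselines have fully converged by then. Fit log10 lung CFU to strain, treatment and their interaction. The interaction estimates how much the reductions differ between your two antibody and host pairings.

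Schedule a single three-week necropsy, and measure each antibody against controls of its own strain.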